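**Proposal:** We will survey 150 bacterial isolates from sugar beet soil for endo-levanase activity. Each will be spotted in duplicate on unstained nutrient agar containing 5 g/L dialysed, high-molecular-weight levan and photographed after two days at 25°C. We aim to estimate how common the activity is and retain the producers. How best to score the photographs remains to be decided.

**Review:** You will be inferring a molecular event from a change in bulk appearance. Where the chosen change depends on additional steps, samples that perform only the first are called negative. Kidney toxicology offers a warning: a compound can kill cells without raising the injury marker KIM-1, possibly because it hinders the shedding that releases the marker.

The obvious score here would be clearing, which probably requires both the initial cuts and hydrolysis of the long pieces they leave. Isolates that get only partway would be lost, and your prevalence estimate would be low.

There is a specific reason for concern. With at least one endo-levanase, expressing E. coli makes levan agar more turbid over a wide halo, and concentrated purified enzyme leaves a clear centre within a cloudy border. Whether soil isolates behave this way needs checking.

On a pilot plate, log cloudy and clear zones separately, both as candidates. Take plugs beneath the growth, within each zone, at its edge and far away, including a non-degrading control. Melt at 100°C and run 0.5 µL on silica thin-layer plates beside levan, fructose, sucrose, 1-kestose and nystose. Adopt for the survey every appearance associated with an oligosaccharide ladder that control and distant plugs lack.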